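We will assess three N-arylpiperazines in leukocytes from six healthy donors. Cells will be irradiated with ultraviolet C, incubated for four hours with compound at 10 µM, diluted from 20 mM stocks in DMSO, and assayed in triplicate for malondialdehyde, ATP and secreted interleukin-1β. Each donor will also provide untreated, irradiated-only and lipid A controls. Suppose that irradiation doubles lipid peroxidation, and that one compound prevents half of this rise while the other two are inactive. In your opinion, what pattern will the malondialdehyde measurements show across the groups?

I first want to know what separates the compound wells from the irradiated-only wells besides the compounds. Diluting 20 mM to 10 µM is a 2,000-fold step, so they also contain 0.05% DMSO, and no vehicle control is listed. Any solvent effect would therefore not cancel in that comparison.

Could it be large enough to matter? That concentration is roughly 7 mM, and DMSO does scavenge hydroxyl radicals. But it arrives after irradiation, competes with a far larger pool of cellular targets, and is poor at stopping the lipid peroxyl chains that continue afterwards. Toxicity and marked changes in leukocyte responses generally need concentrations around ten times higher or more. To mimic the active compound, it would have to remove a quarter of the total malondialdehyde signal, which I find unlikely. All three compounds also carry the same DMSO, so it cannot explain one differing from the other two.

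I also wonder whether the compounds could simply shield the cells, since aromatic amines absorb ultraviolet C. They are added after exposure, however, so all irradiated groups receive the same dose.

I therefore expect malondialdehyde to follow the supposed biology. Setting each donor's untreated value to 1, I would see about 2 with irradiation alone, about 1.5 with the active compound, and about 2 with each inactive compound. The active compound thus lowers the total by about 25% relative to irradiation alone, while leaving it above baseline. Lipid A is mainly a positive control for interleukin-1β, and might leave malondialdehyde near baseline or raise it somewhat through an oxidative response, but the information given doesn't fix its value. An irradiated 0.05% DMSO well would be an easy addition, and I would expect it to read about 2 as well.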